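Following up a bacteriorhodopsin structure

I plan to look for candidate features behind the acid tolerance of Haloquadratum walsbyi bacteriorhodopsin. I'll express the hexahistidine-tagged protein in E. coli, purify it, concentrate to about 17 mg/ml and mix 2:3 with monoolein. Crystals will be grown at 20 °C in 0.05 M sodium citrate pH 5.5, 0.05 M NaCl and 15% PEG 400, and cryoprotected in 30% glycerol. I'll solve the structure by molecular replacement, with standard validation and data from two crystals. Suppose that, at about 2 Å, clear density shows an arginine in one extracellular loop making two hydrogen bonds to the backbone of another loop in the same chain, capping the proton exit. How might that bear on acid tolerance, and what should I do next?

Let's sketch the proton path first. Bacteriorhodopsins stop pumping in acid when the aspartate that accepts the Schiff base proton becomes protonated from outside, shifting the colour towards blue. An arginine tying two loops over the exit could stabilise and shield that region, while its positive charge disfavours protonation nearby. Arginine stays charged in acid and backbone carbonyls remain good acceptors, so the link should persist well below our crystallisation pH of 5.5.

Could crystal packing have created the cap? Loops can move, and extracellular surfaces do touch between the stacked layers of monoolein crystals. But we have two well-resolved bonds within one chain, so neither needs a neighbouring molecule as its partner. A neighbour would have to force both loops and the side chain into a geometry they otherwise avoid, which is possible but unlikely. We can display the symmetry mates to check for direct contacts, remembering that two crystals of the same form share the same packing.

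So we have a credible candidate for acid tolerance, namely a cap that helps keep the proton acceptor deprotonated at low external pH. Next we should replace the arginine with alanine and glutamate, confirm normal folding and retinal binding near neutral pH, and titrate the absorption spectra alongside wild type in matched detergent and salt. If the cap matters, the mutants should undergo the acid transition at a higher pH. Light-driven pumping measurements across the same range will then tell us whether the cap protects function too.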